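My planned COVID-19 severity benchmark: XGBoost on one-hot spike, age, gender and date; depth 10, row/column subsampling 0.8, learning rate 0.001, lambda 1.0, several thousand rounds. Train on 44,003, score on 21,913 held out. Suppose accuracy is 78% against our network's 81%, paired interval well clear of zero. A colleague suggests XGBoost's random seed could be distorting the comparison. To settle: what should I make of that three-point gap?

I should take the gap as a real advantage for the network over this XGBoost configuration on this benchmark. The seed is very unlikely to explain it.

Three points on 21,913 cases is a net difference of about 660 correct predictions. The paired interval already shows that test-set sampling is a poor explanation. It does not cover training randomness, so the question is whether another seed could recover hundreds of cases.

The seed decides which rows and columns each tree sees. Here every tree gets 80% of both, its contribution is shrunk by a learning rate of 0.001, and the final prediction sums several thousand such draws. With 44,003 training cases, that randomness largely averages out. Reseeding will flip some borderline predictions in both directions, moving accuracy by perhaps a tenth of a point as a rough estimate, far short of three points.

I will report 81% against 78%, with the paired interval and the XGBoost settings, and conclude that the network was more accurate on the held-out data.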